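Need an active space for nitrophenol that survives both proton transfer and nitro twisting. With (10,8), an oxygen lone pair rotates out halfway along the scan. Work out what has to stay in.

Assuming this is the ortho isomer, my choice would be (16,12), keeping both in-plane nitro oxygen lone pairs. The rest is the full pi system: six ring orbitals, three nitro orbitals and the phenolic oxygen's out-of-plane lone pair, which together hold 12 electrons in 10 orbitals. I can't identify your departing orbital without seeing it, but the likeliest is the lone pair on the acceptor oxygen. It becomes the new OH bond as the proton arrives, its occupation approaches two, and the optimizer swaps it for something that recovers more correlation.

The nitro pi set and both lone pairs need to stay because twisting mixes them with the ring system and brings the n-pi* states into play. The phenolic pi orbital and ring frontier orbitals carry the charge transfer that drives the proton across. If the scan goes through full transfer, add the OH sigma and sigma* pair, giving (18,14). That treats both ends evenly, because the donor's bond becomes a lone pair as the acceptor's lone pair becomes a bond.

Size alone won't hold a lone pair in, though. It stays most reliably when an averaged state excites out of it, so check this first. If the n-pi* state leaves your average where the orbital drops out, add roots, starting with about five equally weighted singlets. If it simply climbs far away after protonation, losing that orbital is physically reasonable, and a (14,11) space with only the free oxygen's lone pair may be smoother.

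Test the enol, the midpoint of transfer, the aci-nitro form and the 90 degree twist, then scan both ways, carrying the orbitals forward. Energies that differ by direction reveal competing solutions, and occupations above about 1.98 in every state flag orbitals liable to leave.

If dynamics makes this too expensive, drop the lowest ring pi and highest ring pi* orbitals to get (14,10), or use RASSCF. Check barriers and state ordering with XMS-CASPT2, since CASSCF often misplaces charge-transfer states.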